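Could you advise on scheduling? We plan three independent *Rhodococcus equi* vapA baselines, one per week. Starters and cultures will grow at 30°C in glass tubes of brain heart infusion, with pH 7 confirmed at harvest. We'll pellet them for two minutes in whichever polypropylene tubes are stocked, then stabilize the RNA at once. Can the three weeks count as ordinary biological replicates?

Many people would ask whether the broth should be alkaline to keep vapA low, but at 30°C your neutral pH is sufficient.

More interesting is a consumable that may change between runs, since nominally equal batches can shift results through properties nobody specifies. Some lots of plastic do raise vapA transcript around seventyfold at 30°C, which could make one week look biologically different. That is why any plastic used for growth needs testing against glass.

But the effect concerns cultures grown or held in plastic. Yours do all their growing in glass, and meet polypropylene only for a short spin, which is an acceptable use. Keep your schedule and use the centrifuge tubes on hand. Harvest at the same growth phase each week, and analyse the three as biological replicates.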